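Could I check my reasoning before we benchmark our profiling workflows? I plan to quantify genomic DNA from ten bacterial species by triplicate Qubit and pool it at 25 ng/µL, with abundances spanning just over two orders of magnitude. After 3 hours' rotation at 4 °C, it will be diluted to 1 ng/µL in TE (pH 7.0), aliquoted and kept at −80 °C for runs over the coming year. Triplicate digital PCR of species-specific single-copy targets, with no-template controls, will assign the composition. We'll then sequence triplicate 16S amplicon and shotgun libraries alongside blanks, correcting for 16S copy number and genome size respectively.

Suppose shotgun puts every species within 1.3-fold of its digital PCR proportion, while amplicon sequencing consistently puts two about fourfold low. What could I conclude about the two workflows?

My first question is whether the material being sequenced will still be the material that digital PCR measured. Dilute DNA can adsorb to tubes or degrade, and a year is long enough to consider that. To explain this result, though, storage would have to remove about three quarters of two species' DNA relative to the rest. At 1 ng/µL in TE, aliquoted and held at −80 °C, I would expect little loss, and that loss should affect the species broadly alike. The shotgun data also test the idea directly: if those two genomes had been depleted, they would be low there too. With both workflows drawing on comparable aliquots, storage is not a credible explanation.

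I also wonder whether the assigned composition could be wrong. Qubit or pooling errors don't matter, because digital PCR measures the finished mixture. An individual digital PCR assay could be biased, but shotgun sequencing works on a different principle and would have to share nearly the same error for the same species. Their agreement within 1.3-fold leaves little room for a fourfold mistake.

So I would conclude that, for this mixture, your shotgun workflow recovers the digital PCR composition to within about 1.3-fold, while your amplicon workflow systematically under-represents two species about fourfold. Shotgun is the more accurate of the two here. The result doesn't identify the responsible amplicon step, so I would look first at primer matches in those two species, then at amplicon GC content and length, read assignment and the 16S copy numbers used. The conclusion covers these protocols from purified DNA onward, since extraction isn't being tested.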